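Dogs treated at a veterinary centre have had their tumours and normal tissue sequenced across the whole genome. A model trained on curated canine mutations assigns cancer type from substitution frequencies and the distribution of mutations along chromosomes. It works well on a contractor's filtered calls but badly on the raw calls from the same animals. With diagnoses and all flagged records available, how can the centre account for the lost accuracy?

Remove one suspected kind of false call, leave every other failed call in place, and rescore. The reason follows from how the input is built.

Suppose a tumour has N real mutations with spectrum p, D scattered errors with spectrum q, and S systematic errors with spectrum r. Its normalised spectrum is

x = (Np + Dq + Sr)/(N + D + S).

Subtracting the truth gives

x − p = [D(q − p) + S(r − p)]/(N + D + S).

Because q is broad, scattered errors flatten the true peaks but tend to leave them recognisable. Because r is concentrated, systematic errors raise the same false peak in every dog while crowding out real mutations. They also occupy positions, distorting regional density. Setting S to zero can thus repair both inputs even though D is unchanged. Treating all errors as diffuse overlooks this.

The algebra suggests a mechanism but does not predict accuracy, so proceed as follows.

1. With the model fixed, measure raw and filtered accuracy on the same dogs, averaging runs if it subsamples.
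2. Estimate where r is concentrated by comparing 96-class spectra of failed, passing and training calls within cancer types. Favour excesses shared by unrelated cancers.
3. Examine the surrounding bases, particularly single-base repeats.
4. Delete each candidate separately, using flags or context to protect real mutations. Calculate share = (new accuracy − raw accuracy)/(filtered accuracy − raw accuracy).
5. Retest the best candidate in held-out dogs, against deleting equally many failed calls of other classes. If none dominates, delete cumulatively.

A single artefact can account for most of the gap, though support comes from limited human work and the canine share must be measured. Keep all filters for actual diagnoses, and investigate any shortfall remaining after filtering as a separate matter of callers or biology.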